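Mice primed with poly(I:C) still need TLR4 to die from LPS unless the challenge is high. Primed *Tlr4*−/− mice are protected below about 25 mg/kg LPS in PBS, but succumb at that dose. This matters when survival is meant to show that a compound inhibits caspase-11. Choosing a gentler challenge that spares most *Casp11*−/− mice risks letting a TLR4 blocker pass as a caspase-11 inhibitor.

**What challenge should I use?**

Use one at which primed *Tlr4*−/− mice also succumb. Give 10 mg/kg low-molecular-weight poly(I:C), then 25 mg/kg LPS in PBS seven hours later, both intraperitoneally. The cost is that only about a quarter of *Casp11*−/− mice survive, so size groups for partial rescue rather than lowering the dose.

TLR4 still hastens death at this dose. Follow animals beyond 48 hours, using humane endpoints, so that you do not mistake delay for protection. Compare compound, vehicle and an inactive analog in both wild-type and *Tlr4*−/− mice. Protection in *Tlr4*−/− mice excludes TLR4 blockade as the sole action, although identifying caspase-11 as the target also takes binding or enzyme assays.

**Why does TLR4 still matter after priming?**

One possible explanation is that death at lower doses requires TLR4 signaling alongside caspase-11 even after adequate priming. Alternatively, priming may be incomplete, leaving TLR4 to finish inducing caspase-11. The advice holds either way.

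**Will this dose suit my mice?**

The threshold is established for one C57BL/6 colony and priming schedule, and could shift elsewhere. Microgram-per-kilogram challenges in Opti-MEM are no substitute, because they spare most *Casp11*−/− mice but also require TLR4.

With a new colony, LPS lot or priming schedule, prime and challenge small, matched groups of wild-type and *Tlr4*−/− mice. If both reliably reach endpoints, even at different times, keep the dose, provided *Casp11*−/− mice fare better than wild type. If only *Tlr4*−/− mice recover, death depends on TLR4, whatever the reason, so raise the dose and repeat. Do the same if both groups recover. If no dose qualifies, survival cannot isolate caspase-11.

**When is the usual approach right?**

A lower dose is right for asking only whether caspase-11 is necessary for death, or whether a compound protects against shock. Ordinary LPS amounts also suit pyroptosis assays in primed, transfected macrophages, whose death does not need TLR4. To attribute survival to caspase-11 inhibition, use a challenge that is lethal without TLR4.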